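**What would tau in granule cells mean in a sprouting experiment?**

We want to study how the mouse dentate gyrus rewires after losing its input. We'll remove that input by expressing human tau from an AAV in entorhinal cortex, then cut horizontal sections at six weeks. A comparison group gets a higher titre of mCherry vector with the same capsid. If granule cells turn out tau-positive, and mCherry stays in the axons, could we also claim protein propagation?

**Best answer**

Your exposure is strong enough to kill the cells that your interpretation relies on. Whenever that is so, the consequences of injury get mixed up with the process you meant to observe. People culturing liver flukes meet this with hydroxyurea, supposedly a reversible brake on cell division. After a long, heavy dose, dividing cells stay scarce, possibly because they have died, and real stem-cell genes get rejected for failing to rebound.

You are relying on entorhinal axons to keep the vector contained. As they disintegrate, particles probably escape into granule cells, which then synthesise tau. You would see propagation where there might be none.

So no. Escaped vector is a leading explanation, and extra mCherry vector only tests containment by healthy axons. A reporter that normally stays put can show up downstream during degeneration. Co-inject it with your tau dose, and give reporter-only mice the same particle total. Downstream mCherry confined to the co-injected mice would undercut your claim. Before making it, also probe granule cells for transgene RNA and test isolated ones for vector genomes. Transfer predicts tau with neither.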